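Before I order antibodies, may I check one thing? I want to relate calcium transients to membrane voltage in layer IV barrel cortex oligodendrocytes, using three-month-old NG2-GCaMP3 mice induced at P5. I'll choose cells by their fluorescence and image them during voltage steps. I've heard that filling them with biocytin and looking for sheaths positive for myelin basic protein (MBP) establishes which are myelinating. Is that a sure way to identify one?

Yes. A filled cell whose processes join MBP+ sheaths is myelinating. To trust a negative, you must see stained myelin at the same depth.

Be prepared for negatives, though. In one or more lines like yours, cells chosen this way lack MBP even at three months, despite linear I–V curves and CC1+/NG2− staining, so those features cannot replace the stain. Order the antibody. Unless such a cell shows sheaths, attribute its calcium–voltage relationship to a putative differentiating oligodendrocyte and say that you targeted it by live fluorescence.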